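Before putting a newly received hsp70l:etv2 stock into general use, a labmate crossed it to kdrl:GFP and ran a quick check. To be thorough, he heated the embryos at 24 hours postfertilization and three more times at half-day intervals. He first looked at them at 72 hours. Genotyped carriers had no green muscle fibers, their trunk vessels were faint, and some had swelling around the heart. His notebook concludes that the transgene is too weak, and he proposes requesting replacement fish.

Keep the fish, because a fully working line is expected to look like this after that treatment. His conclusion assumes that more induction must give at least as much reporter. Etv2, however, is a short-acting specification factor in normal development, and four closely spaced inductions can extinguish the ectopic kdrl:GFP that one would produce. Faint native vessels and edema also point toward excessive exposure.

He should split a fresh clutch into groups receiving one, two or four shocks, each lasting 30 minutes at 38.5°C. All should begin at 24 hours, with repeats 12 hours apart and noncarriers heated alongside. He should look about eight hours after the first shock and again at 72 hours postfertilization, scoring fibers, vessels and hearts. Abundant green fibers after one shock would clear the stock, and healthy noncarriers would rule out heat alone.

Why the signal disappears is unresolved, so claiming cell death would require tracking and apoptosis staining. Nor should he generalize to cultured human cells, where days of continuous ETV2 can work and merit testing with and without withdrawal.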